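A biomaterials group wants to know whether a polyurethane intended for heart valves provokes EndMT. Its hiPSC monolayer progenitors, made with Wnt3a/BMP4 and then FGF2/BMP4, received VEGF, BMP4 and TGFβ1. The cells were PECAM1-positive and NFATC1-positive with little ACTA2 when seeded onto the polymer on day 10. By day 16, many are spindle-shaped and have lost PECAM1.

Blaming the polymer now could mistake spontaneous change for a material effect.

**1. Why is the starting stain insufficient?**

Cells specified with BMP4 and TGFβ1 can look endothelial yet later become mesenchymal unprovoked.

**2. What should change?**

Rederive them in E6 with only VEGF, at 100 ng/mL, from day 4. Maintain that dose on both polymer and Matrigel controls.

**3. What makes the result interpretable?**

Matrigel controls must retain cobblestone shape, PECAM1 and nuclear NFATC1 through day 16. Stability is inconsistent between laboratories, so verify it with a staining time course.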